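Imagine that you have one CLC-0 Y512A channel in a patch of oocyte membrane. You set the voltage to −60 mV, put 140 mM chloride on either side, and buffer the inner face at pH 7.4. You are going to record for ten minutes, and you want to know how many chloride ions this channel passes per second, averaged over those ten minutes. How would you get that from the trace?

The natural answer is to average the current, and that answer is correct.

Some of you will remember that this mutant, although its inactivation is suppressed, still spends plenty of time with both pores shut. Some of those interruptions are brief enough to masquerade as fast-gate closures. Had I asked how the fast gate behaves, you would want C212S if you could get it, and you would set aside zero-current events beyond 50 ms with either mutant.

But look at what I did ask for, which is transport averaged over the entire ten minutes. A second in which nothing flows is still one of those six hundred seconds. It makes no difference which gate stopped the ions. Cut out the silences and you keep the same charge while shrinking the time, so you credit the channel with a higher rate than it delivered.

So use the fully closed level as your baseline to subtract the leak. Average the current across the whole trace, silences included, and divide its magnitude by 1.602 × 10⁻¹⁹ coulombs per ion.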